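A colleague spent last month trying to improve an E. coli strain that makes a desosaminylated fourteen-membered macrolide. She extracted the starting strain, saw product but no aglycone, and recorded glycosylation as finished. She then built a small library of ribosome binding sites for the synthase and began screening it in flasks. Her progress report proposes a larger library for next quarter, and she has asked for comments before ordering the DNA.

Compare the producer with an otherwise identical strain lacking the sugar genes before ordering anything. Add the producer's glycoside and aglycone in molar units, then divide by the control's aglycone. Each compound needs its own calibration and recovery check.

The report assumes that a sugar shortage would leave spare aglycone. Yet introducing the sugar pathway can shrink polyketide production to a small fraction of its former level with conversion still complete, so her observation leaves the question open.

If the ratio approaches one, synthase work is justified. If it is much lower, she should first disable rmlC, wecDE and vioAB where present, preserving rmlA and rmlB. This stops competing pathways from consuming the TDP-sugar precursor and can lift titre about tenfold, whereas individual synthase refinements may give less than twofold. Additional tenfold and hundredfold sample dilutions will keep the assay in range. Extra sugar gene copies come next, followed by her library.

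The mechanism is unresolved and the benefit may vary between strains, so she should verify each change against its parent in biological triplicate.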